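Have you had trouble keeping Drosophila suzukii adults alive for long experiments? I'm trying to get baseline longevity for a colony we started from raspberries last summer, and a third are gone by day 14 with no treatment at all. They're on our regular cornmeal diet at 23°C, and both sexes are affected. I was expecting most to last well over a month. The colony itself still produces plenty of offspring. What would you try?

Losing a third by day 14 is high, since suzukii can live well over a month at 23°C. I'd suspect the vial conditions first, particularly dryness, which they tolerate less well than melanogaster. Aim for 60 to 70% humidity, keep about ten flies of one sex per vial, and change the food every two days. They also get stuck easily, so lay vials on their sides and add a folded strip of filter paper as a perch.

Diet is my next guess. Food that rears larvae well can be too rich in protein for long adult life, and a colony can breed happily despite early deaths. Leave off live yeast and try halving the yeast in the recipe while keeping the sugar. Handling could contribute too, so collect by aspirator or keep CO2 very brief.

The dead flies are your quickest clue. Shrunken food suggests drying, flies caught on a wet surface suggest sticking, and slime suggests bacterial overgrowth. I'd compare your current setup with the improved housing, with and without reduced yeast, using five or six vials each of flies that emerged within 48 hours of one another. You should know in two weeks.

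If all three groups still die early, suspect an infection brought in from the field. Restart from bleached eggs at low density and measure longevity two generations later, ideally alongside an established suzukii strain.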